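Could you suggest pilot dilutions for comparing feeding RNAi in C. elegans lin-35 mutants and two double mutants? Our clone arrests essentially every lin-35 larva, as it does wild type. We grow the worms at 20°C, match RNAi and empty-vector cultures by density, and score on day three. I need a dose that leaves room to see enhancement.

Unequal bacterial growth could distort the ratios, but your density matching covers that.

When a yes-or-no response is at its ceiling, I ask how much dose there is to spare. A treatment that only just crosses a threshold can fail after slight dilution. That is probably why cel-1 arrest in lin-35 can almost vanish when a third of the culture is replaced with vector, a change that a twofold step jumps over.

That concern, however, arises with weak clones that need a hypersensitive host. Yours fully arrests wild type, so it is potent and may need substantial dilution in lin-35.

Use an ordinary wide series of 100%, 50%, 25% and 10% RNAi culture, continuing downward if arrest remains high. Take the strongest mixture that leaves roughly 5–20% of lin-35 arrested, and compare each double with both its singles there.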